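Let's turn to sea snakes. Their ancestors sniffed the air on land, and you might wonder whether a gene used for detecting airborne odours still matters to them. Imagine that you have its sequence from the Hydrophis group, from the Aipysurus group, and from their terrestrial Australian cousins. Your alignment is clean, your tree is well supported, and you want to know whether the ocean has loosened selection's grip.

You'll be tempted to give RELAX all the sea snakes at once. But then they get one K, one dial for selection strength. One group can turn that dial significantly above 1, meaning intensified, while the other really sits below 1, meaning relaxed. Sharing an ocean doesn't prevent that. So also test each group, internal branches and all, with the land snakes as your explicit reference and the other group unlabelled. Correct for multiple tests and compare the Ks. We don't know how often they disagree, but when they do, report two answers.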